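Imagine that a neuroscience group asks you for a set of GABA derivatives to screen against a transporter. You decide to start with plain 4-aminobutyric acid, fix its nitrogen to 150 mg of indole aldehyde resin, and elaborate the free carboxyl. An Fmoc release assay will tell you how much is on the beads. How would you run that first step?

Loading figures for these amino acids depend strongly on how you remove water. In acetic acid/methanol, molecular sieves put about three times as much on this resin as trimethyl orthoformate does. The advantage holds from four carbons to sixteen, though its size may vary, so GABA is covered.

You might object twice. Doesn't acetic acid protonate the amine? It does, but the reaction goes anyway, and the acid dissolves a compound that would sit as a powder in dichloromethane. Can't acid attack sieves? It can, which is why a sensible chemist picks orthoformate and ends up with less product. Perhaps orthoformate consumes some amine or aldehyde, or perhaps sieves act as a base and free more amine. Neither idea has been tested.

Here is what you do. Suspend your resin, which is 0.122 mmol, in 5 mL of anhydrous methanol with 5 g of 3 Å sieves. Yes, I said grams, over thirty times the weight of the resin. Dissolve 2.43 mmol of GABA completely in 7.5 mL of glacial acetic acid and pour it in. Lay the tube on its side and shake it for 18 hours at 37 °C.

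Next day, decant the resin and liquid into another tube. Some beads will hide among the sieves, so use that same liquid to flush them out. Now work in the fume hood with the tube vented, because you will generate hydrogen and may generate hydrogen cyanide. Add 229 mg of sodium cyanoborohydride in 2.5 mL of anhydrous methanol and stir at room temperature for another 18 hours. Drain, wash with methanol until no sieve dust remains, and send the liquids to cyanide waste. Finally, Fmoc-protect a sample, wash it, dry it, and measure release per gram against unloaded resin.

You pay with some handling and twenty equivalents of amino acid. GABA is cheap, so pay that price and use the sieves.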